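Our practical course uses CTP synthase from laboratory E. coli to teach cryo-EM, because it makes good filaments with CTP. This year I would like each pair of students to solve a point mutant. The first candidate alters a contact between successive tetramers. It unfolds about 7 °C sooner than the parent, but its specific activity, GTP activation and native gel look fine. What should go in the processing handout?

Write the handout around single tetramers. Have students blob-pick at tetramer dimensions, choose a box 1.5–2 times the longest dimension, and make reference-free classes with no helical assumptions. Make filament tracing an optional branch for anyone who sees filaments.

Explain that the damaged contact and earlier unfolding outweigh the reassuring assays. Tetramers work without polymerizing, and a normal gel can accompany an almost filament-free grid, leaving a tracer little to find. This behavior is not established for your mutant, so screen it beside the parent under identical conditions before class.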